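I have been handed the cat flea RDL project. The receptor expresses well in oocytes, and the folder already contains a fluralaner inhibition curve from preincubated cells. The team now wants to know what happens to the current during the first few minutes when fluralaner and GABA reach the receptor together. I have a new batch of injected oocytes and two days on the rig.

I cannot get even the direction of the first response from that curve. Lotilaner arriving with low GABA on unexposed fly RDL boosts the first peak by roughly a third and only inhibits afterward. That evidence is thin and concerns another drug and species, so I must test whether fluralaner does likewise.

Above all, each cell gives me only one first contact. I will run a GABA curve, choose EC10 or less, and give drug-naive cells five 30-second pulses, one per minute. Once they are stable, I will continue with four pulses of GABA and fluralaner delivered together.

For both peak and final current, I will calculate 100 × test / matching value in the last control pulse. Each pulse stays separate, or a rise and a fall could cancel.

I also need fipronil, which should inhibit on pulse one, and a chirally pure inactive enantiomer, which should stay within about 10% of baseline. Any potency check gets other cells, 75-second preincubations and GABA near EC50. None of this will establish what happens inside a treated flea.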